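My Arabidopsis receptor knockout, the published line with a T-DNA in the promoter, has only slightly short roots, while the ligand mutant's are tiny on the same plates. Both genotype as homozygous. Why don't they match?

Your receptor line is probably a knockdown. Promoter insertions leave the coding sequence intact and often allow some expression, even when homozygous and published as knockouts. Run RT-qPCR on roots beside wild type, with primers in the coding region, and blot if you have an antibody. Even very low transcript can supply enough receptor, so either way, get an exon insertion or CRISPR deletion that disrupts every isoform.

Grow that null beside your line, the ligand mutant and wild type. If it matches the ligand mutant, the gap is explained. If a verified null stays milder, a related receptor probably shares the job, so use it for a double mutant with the closest root-expressed paralog. Less likely, the ligand line carries a second mutation, which an independent allele or complementation would reveal.

If the ligand is a peptide you can buy, plate both mutants and wild type on roughly 1 to 100 nM. Rescue of the ligand mutant ties its phenotype to the ligand, while a response in the receptor line shows that some perception remains, through either leftover receptor or another one.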